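Weak cell fusion can suggest that a soluble peptide barely replaces a receptor's missing end. That reading may be premature if the assay follows the intact receptor's schedule. Given a long, cooler incubation with peptide before warming, the shortened receptor can perform far better, probably because it assembles with its partners slowly.

More generally, a procedure inherited from one candidate can understate what another is able to do.

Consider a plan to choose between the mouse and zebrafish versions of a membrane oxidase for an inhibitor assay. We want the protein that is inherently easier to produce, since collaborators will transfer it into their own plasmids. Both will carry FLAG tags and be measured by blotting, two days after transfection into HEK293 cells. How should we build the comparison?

These candidates also differ in origin, and any one procedure may lie closer to the needs of one. A backbone borrowed from work on the mouse enzyme would resemble the intact receptor's schedule. We might discard a perfectly usable fish enzyme, although the bias could run either way.

Putting both in one vector does not make its effect cancel. It can constrain one coding sequence far more than the other, and the gap may vanish elsewhere. Unlike incubation time, a backbone offers no obvious direction of adjustment, so use two with different 5′ untranslated regions. Keep tags and Kozak sequences constant, and test all four constructs together from at least two preparations. Quantify lysate dilutions against loading and compare the mouse-to-fish ratios. If they differ, recommend the enzyme and its vector together.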